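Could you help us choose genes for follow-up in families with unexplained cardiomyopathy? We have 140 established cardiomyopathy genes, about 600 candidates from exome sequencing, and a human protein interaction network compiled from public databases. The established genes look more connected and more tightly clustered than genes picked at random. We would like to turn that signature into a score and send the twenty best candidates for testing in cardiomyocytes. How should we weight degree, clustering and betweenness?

Before setting any weights, compare your established genes with non-disease genes that have the same mix of biological functions. Cardiomyopathy genes concentrate in processes such as muscle contraction, and each process has its own typical network position. Your score could simply reward membership of a protein complex. Neither a systematically screened network nor degree-matched controls would rule that out.

1. Collect Gene Ontology biological process annotations with their ancestors. Discard electronic annotations, and discard those inferred from physical interactions, which would be circular.
2. Keep terms covering at least n genes whose children each cover fewer than n. Start at n = 500 and adjust to get several dozen.
3. Use only annotated network genes. Remove cardiomyopathy genes and those for related diseases from the control pool.
4. Draw a random set S as large as your remaining disease set D.
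5. Calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes carrying term t.
6. Propose exchanging a random member of S for a random pool gene outside it, accepting only if the sum falls. Stop at zero or 100,000 proposals, and confirm a plateau. Swapping is necessary because genes sampled for one term bring other terms along.
7. Restart independently for 1,000 sets, and draw unmatched sets from the same pool.
8. Check that matched sets have much smaller sums, reproduce D's mean terms per gene, and are not nearly identical. Repeat with finer terms.
9. Plot each measure's disease quantiles against both controls across the interquartile range. At each quartile, estimate p as the fraction of control sets at least as extreme, and report both comparisons.

Treat a measure as evidence beyond annotated function only if its difference survives matching. Gaps usually narrow, but they can persist or reverse, which would change the sign of a weight. Experience comes mostly from broad disease sets, so measure this for cardiomyopathy itself. Unannotated candidates and extra study of famous genes remain unaddressed.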